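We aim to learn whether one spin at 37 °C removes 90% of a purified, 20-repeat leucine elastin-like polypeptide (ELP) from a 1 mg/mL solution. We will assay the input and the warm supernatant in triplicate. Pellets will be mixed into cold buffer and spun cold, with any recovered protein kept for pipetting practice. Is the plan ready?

The last step raises a familiar concern, since target that enters a neglected fraction goes uncounted. Migration assays miss cells that cross a membrane and then drop off it. Likewise, short, hydrophobic ELPs can stay aggregated when chilled and be discarded in the cold pellet. Labs disagree about this, so people who need the product should check recovery, limit warming and sonicate on ice before spinning.

You may well lose protein that way. To distort your answer, though, the loss would have to precede a measurement, and both your samples are taken before resuspension. Run it unchanged, and calculate removal as one minus the ratio of supernatant to input concentration.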